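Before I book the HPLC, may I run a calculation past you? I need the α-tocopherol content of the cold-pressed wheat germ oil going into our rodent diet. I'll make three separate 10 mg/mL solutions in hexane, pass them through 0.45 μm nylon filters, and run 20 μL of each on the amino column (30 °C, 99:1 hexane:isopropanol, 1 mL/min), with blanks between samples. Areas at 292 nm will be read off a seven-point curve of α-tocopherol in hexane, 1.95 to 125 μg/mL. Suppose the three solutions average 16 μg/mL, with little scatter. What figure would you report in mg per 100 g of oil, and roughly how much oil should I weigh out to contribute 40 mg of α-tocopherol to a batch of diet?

I start with 16 μg of α-tocopherol per 10 mg of oil, or 1.6 mg/g, and ask whether pure standards could misrepresent that.

Could preparation lose much? The oil dissolves completely in hexane, so there is no extraction or saponification to lose analyte in. Nylon might adsorb a little, but probably only a few percent at most, and discarding the first filtrate reduces that. Oxidation should be slight in fresh solutions kept from light. Even a 5% loss would shift the oil required by only about a gram.

Could something else inflate the peak? Triglycerides barely absorb at 292 nm, and 200 μg of oil per injection is a modest load. Wheat germ oil contains plenty of β-tocopherol, but an amino column normally separates it well from α. The reading also sits comfortably within the curve and is plausible for this oil, so I see no reason for a correction.

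I would report 160 mg of α-tocopherol per 100 g of oil and weigh out about 25 g of oil to contribute 40 mg.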